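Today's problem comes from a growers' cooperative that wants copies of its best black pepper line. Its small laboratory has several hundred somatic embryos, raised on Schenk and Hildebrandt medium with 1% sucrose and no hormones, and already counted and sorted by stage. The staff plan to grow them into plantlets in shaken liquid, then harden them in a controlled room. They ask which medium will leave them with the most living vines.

Most of you would raise the sucrose to 3%. You would get plenty of plantlets, but their taproots would be flimsy, and around half would die after potting, even with a charcoal rooting step. For this crop, survival is largely settled by the conversion sugar. So keep the liquid medium hormone-free and swap every gram of sucrose for glucose, at 30 g/L. A month later you should have thick-rooted plantlets that go straight into soil and almost all establish. Few varieties have been checked, so harden a small batch from each sugar first.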